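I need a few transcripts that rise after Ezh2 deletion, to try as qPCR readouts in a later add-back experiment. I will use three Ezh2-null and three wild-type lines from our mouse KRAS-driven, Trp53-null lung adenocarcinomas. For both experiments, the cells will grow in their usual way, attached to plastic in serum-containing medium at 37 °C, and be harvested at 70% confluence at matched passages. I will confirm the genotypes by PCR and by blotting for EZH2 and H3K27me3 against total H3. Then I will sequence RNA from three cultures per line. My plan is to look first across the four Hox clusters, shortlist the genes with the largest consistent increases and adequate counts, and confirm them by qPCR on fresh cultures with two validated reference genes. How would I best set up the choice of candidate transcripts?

The Hox clusters are among the best-established targets of Polycomb repression, and their 39 genes give you plenty of chances to find the few you need. Losing repression does not guarantee expression, since a gene may lack activators or remain silenced by DNA methylation. Your requirement for adequate counts removes those cases, though, and the H3K27me3 blot will show whether EZH1 is maintaining much of the mark.

Growth on plastic in serum can change which genes respond, and that would matter if you wanted to describe the tumours. Your readouts only have to work in the add-back, which uses the same conditions, confluence and matched passages. Nor is there much reason for an increase to vanish between sequencing and qPCR. Hox messages are ordinary polyadenylated transcripts, and confirmation on fresh cultures with two validated references tests the very assay you will use.

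Differences between tumours deserve more thought, because independent lines can carry distinct Hox patterns regardless of genotype. One unusual line could produce an impressive average. The three cultures tell you how steady each line is, but your biological comparison is three lines against three. Your consistency criterion handles this, provided you apply it at that level.

Will the genes fall again when EZH2 returns? Some may not, since active transcription can resist renewed silencing. No analysis of these six lines can settle that, and you are only choosing candidates to try. Carrying several forward is enough. Even if the Hox genes disappoint at the sequencing stage, you will already have the rest of the transcriptome, so looking there first costs nothing.

Go ahead with your plan. Treating each line as one replicate, keep genes for which all three null lines exceed all three wild-type lines, with null counts high enough to measure a later fall. Rank them by fold change and take about six into qPCR, from more than one cluster if possible. I think you are very likely to confirm a few, though less certain that each will reverse.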